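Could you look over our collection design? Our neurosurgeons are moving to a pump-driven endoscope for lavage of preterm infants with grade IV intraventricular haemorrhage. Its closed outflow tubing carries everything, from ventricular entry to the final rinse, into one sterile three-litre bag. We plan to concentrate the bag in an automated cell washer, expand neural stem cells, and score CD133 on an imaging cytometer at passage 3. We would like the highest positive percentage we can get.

The single bag is what stands out, because it mixes the initial cerebrospinal fluid with all the rinse that follows. Rinse-derived cultures typically have under half the CD133-positive proportion of those from the initial fluid, so the mixture will probably be poorer. Your washer removes liquid but leaves the cells mixed, and three passages cannot be relied on to restore purity.

1. Ask the surgeons to fit a three-way tap and a 50 mL syringe at the outflow port.
2. With the pump off and no irrigant yet in the ventricle, have them collect the first fluid using minimal suction. They can then cap the syringe and switch to the bag.
3. Spin the syringe contents alone at 370 × g for 10 minutes, and plate on Matrigel in neural stem cell medium containing EGF, FGF2 and LIF.
4. Use the washer only for a separate backup culture.

Look for roughly 60% positive cells, with broad donor variation. The supporting evidence is modest and based on flow cytometry, so score both cultures from your early donors at passage 3 with identical imaging settings.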